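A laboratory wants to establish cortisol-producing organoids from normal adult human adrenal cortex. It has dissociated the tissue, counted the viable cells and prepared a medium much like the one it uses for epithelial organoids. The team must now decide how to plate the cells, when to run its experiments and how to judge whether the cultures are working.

Question 1. How should the cells be plated, and why?

They should float in medium without matrix, at about 30,000 per well in low-adhesion 24-well plates. The familiar medium makes Matrigel domes tempting, but these cells tend to grow adherently there, and passaging loses the majority. They proliferate only modestly and rely on self-assembly, which gel probably restricts. This rests on limited evidence, so anyone needing a matrix should compare recovery after passaging on a spare aliquot.

Question 2. When should the experiments take place?

The team should have its material by passage three. Expansion declines steeply afterwards, even though organoids may look unchanged for months. Dividing the harvested count by the seeded count guides each donor's splits, and a larger experiment calls for more starting wells.

Question 3. What shows that the cultures are working?

Free-floating organoids should form during the first week, whereas cells spreading across the plastic point to a coating problem. Most cells should stain for NR5A1 and CYP11B1, few for SULT2A1 and almost none for CHGA. Lipid droplets should be plentiful, and ACTH should increase cortisol output.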